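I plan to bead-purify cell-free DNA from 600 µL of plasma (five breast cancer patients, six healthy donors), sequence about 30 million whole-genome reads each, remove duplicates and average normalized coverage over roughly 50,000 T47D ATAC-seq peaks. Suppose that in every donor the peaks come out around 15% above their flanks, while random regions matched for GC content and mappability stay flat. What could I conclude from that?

The obvious reading is that your plasma DNA is modestly enriched for regions that are open in T47D cells.

Shallow sequencing might seem to undermine this, since 30 million reads give only roughly onefold coverage and any single peak will be very noisy. However, you are averaging 50,000 peaks. At roughly 500 bp each, they span 25 Mb and collect about 250,000 reads per donor, putting counting error at around 0.2%. A 15% rise is far beyond that, and sampling noise would not push all eleven donors the same way while leaving the control regions flat. Those controls also argue against GC content or mappability as the explanation.

The enrichment therefore holds: these regions are reproducibly overrepresented in the cell-free DNA you recover. Because healthy donors show it equally, it does not indicate tumour origin. It most likely reflects regulatory regions that T47D shares with blood cells, which supply most plasma DNA, and is a feature of your samples with or without cancer.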